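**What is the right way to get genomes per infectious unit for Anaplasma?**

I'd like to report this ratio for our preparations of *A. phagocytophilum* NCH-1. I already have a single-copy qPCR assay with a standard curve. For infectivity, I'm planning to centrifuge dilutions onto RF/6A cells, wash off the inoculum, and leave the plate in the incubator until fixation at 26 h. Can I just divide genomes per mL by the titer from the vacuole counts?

**Best answer:** Your plate sits untouched for about eight hours after release begins, and that will distort the denominator. From roughly 18 h onward, primary vacuoles unload their bacteria, which then establish small secondary vacuoles close by. At 26 h you end up with about four times fewer vacuoles than if release had been stopped. Your ratio would be about four times too high, making the preparation look much less infectious than it is.

Stop release with chloramphenicol, and run the measurement this way:

1. Break up clumps with a short sonication. Take the qPCR sample and inoculate from the same suspension immediately. Infectivity drops by about half per hour's initial wait in 37°C medium while genome counts stay put, so a delay also inflates the ratio.
2. On confluent RF/6A cells in a 96-well plate, set out twofold dilutions in duplicate, using 100 µL per well. This is time zero.
3. Spin for 3 min at 1,000 × g, then allow 1 h at 37°C with 5% CO₂.
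4. Give two warm Hanks washes and switch to medium without antibiotics.
5. **When the infection is 16 h old, add chloramphenicol to 34 µg/mL (105 µM), and keep it there until you fix.** This is the step that preserves a single round.
6. At 24 to 26 h, apply ice-cold methanol for 10 min, and then label with anti-P44 serum and DAPI.
7. Score vacuoles carrying both labels, one unit apiece. Take the mean of four 40× fields per dilution, from wells with under 50 per field and within the range where doubling the dilution halves the count.

The infectious titer per mL is that mean × (well area ÷ field area) × fold dilution ÷ 0.1 mL.

Don't just rescale an untreated count, because the deficit probably depends on when you fix. Divide your genomes per mL by the titer from the chloramphenicol wells, and report the result as genomes per vacuole-forming unit.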